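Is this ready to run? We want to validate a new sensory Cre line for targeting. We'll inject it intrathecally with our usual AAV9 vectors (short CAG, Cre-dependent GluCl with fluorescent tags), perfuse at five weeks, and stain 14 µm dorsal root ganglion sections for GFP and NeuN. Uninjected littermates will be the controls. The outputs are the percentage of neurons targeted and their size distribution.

Best answer: Your design judges one component by the visibility of something several steps downstream. When that final product is sparse, a blank can mean either that the component failed or that it worked below the detection limit. The visible cases may also be an unrepresentative sample.

Here the component is Cre and the product is a tagged channel. After intrathecal AAV, GluCl levels in individual neurons can be too low to classify even with antibodies, probably because the fusion builds up less than soluble GFP. The evidence is qualitative, so I can't offer a correction factor. You could reject a good line as inefficient, and your size histogram might describe only the brightest cells.

Make two changes before starting. First, replace the GFP stain with amplified in situ hybridisation, such as RNAscope, using an eGFP probe that matches your tags. Keep a neuronal costain, and outline at least 300 neurons per mouse under fixed imaging settings. Measure the sizes of those whose signal exceeds the mean plus two standard deviations in identically processed negative-probe sections. Second, give Cre-negative littermates the same vectors and score them by that rule. Uninjected animals have no construct to leak, so they can't tell you how much expression occurs without Cre.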